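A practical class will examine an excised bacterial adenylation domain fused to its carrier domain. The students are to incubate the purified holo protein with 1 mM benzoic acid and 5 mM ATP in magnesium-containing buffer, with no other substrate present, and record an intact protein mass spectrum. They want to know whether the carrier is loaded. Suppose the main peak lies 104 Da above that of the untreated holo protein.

Question 1. What would a hasty answer get wrong?

It would compare the shift with the full mass of benzoic acid, 122 Da, and reject the peak as 18 Da too light. Joining an acid to the carrier's thiol amounts to a loss of water, so the expected gain is 122 minus 18, or 104 Da. The reference must also be the holo protein. Starting from the apo mass would wrongly count the phosphopantetheine arm, about 340 Da, as part of the cargo.

Question 2. When does excess substrate obscure a loading result, and does that apply here?

It does so when the enzyme joins further residues to the first. In vitro, a fungal glycine-activating module given excess substrate attaches several residues within minutes, which hides the single-residue shift. That is why amino acid loading is checked with both limited and excess substrate. Such a chain needs a group on one unit, like glycine's amino group, that can bond to the carboxyl group of the next. Benzoic acid has a carboxyl group but no amino, hydroxyl or thiol group to accept another unit, and it is the only substrate in the tube. However much is supplied, it cannot form such a chain.

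Question 3. How should the students carry out and interpret the measurement?

They should follow the ordinary procedure. They incubate the holo protein with benzoic acid and ATP at the planned concentrations, desalt it, and acquire its spectrum under the same settings as the untreated protein. They then deconvolute both spectra, subtract the untreated mass from the treated mass, and compare the difference with the acid's mass minus water. The supposed gain of 104 Da matches one benzoyl group. They should report that the carrier is loaded with benzoate, using this single excess-substrate reaction as their evidence.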